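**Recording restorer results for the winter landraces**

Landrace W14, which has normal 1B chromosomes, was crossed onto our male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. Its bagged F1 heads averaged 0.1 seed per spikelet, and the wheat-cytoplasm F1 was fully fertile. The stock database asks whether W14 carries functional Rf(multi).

1. Enter "pending". Even with fertile controls, a nearly sterile F1 can conceal a working allele.
2. Backcross the F1 with maintainer pollen, because the same single copy can restore normally in the next generation.
3. Select 1B + 1RS.1BL offspring by markers, since these carry W14's arm.
4. Compare their bagged heads with a single-dose restorer's. About 2 seeds per spikelet indicates a functional allele.
5. If sterility persists, use further backcrosses and a second tester before entering "no". Recovery is likely, although the evidence is limited.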